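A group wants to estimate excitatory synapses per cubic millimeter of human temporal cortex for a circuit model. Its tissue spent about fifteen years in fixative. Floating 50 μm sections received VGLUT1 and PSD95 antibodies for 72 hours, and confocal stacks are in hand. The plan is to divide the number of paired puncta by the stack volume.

A synapse is counted only if both antibodies reach it and its signal exceeds background. Antibodies enter from the two faces. If both label to depth d in a section of thickness T, the measured density is roughly the true density multiplied by 2d/T, until the fronts meet. An unlabeled core therefore adds volume but no synapses.

Years of cross-linking plausibly slow diffusion, while binding may deplete the solution. The first calls for time and the second for new antibody, so supply both. Stain spare sections for two 72-hour rounds at 4 °C, each with fresh primary at 1:200–1:250, adding a third if necessary. At 100 μm, start with three primary rounds and two 2-hour secondary rounds. This often works without retrieval or clearing.

Autofluorescence raises the background, so precede staining with 18–24 hours of ultraviolet exposure in buffered saline.

This reasoning is unproven and the support largely qualitative. Plot each channel's background-subtracted signal against depth, and calculate density once neither sags in the middle.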